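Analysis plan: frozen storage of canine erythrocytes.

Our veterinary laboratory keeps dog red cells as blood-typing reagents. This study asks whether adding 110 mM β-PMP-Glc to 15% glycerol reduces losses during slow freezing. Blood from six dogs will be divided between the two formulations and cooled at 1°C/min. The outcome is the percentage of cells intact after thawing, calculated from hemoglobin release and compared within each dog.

The primary comparison will use a 10-minute room-temperature preincubation. We will also estimate effects separately at 0, 5, 10 and 30 minutes, warm and cold, against identically handled glycerol controls. Pooling could cancel opposite effects, because in human cells this additive helps after 5–10 warm minutes but costs roughly 10–20 percentage points against control when incubation is cold or omitted. Lower doses will be measured directly, without interpolation, since halving the concentration can also cause harm. Evidence for this timing is narrow, so our time course must establish whether dogs share it.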